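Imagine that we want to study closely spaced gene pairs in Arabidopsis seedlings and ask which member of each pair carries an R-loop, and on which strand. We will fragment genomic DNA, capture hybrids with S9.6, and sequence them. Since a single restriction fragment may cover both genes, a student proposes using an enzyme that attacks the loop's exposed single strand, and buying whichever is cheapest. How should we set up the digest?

The student is right to move away from restriction enzymes, because they leave most peaks ending at their own sites. But shopping by price could land you with S1, and here two enzymes with similar catalog descriptions behave very differently.

The one to write down is mung bean nuclease. Use five units per hundred microliters, overnight, at thirty-seven degrees. With Arabidopsis DNA, you get clear strand assignment and much the same landscape that restriction digestion shows. Put in the same amount of S1, and the resemblance falls considerably, while familiar peaks stand out less. The reason for that gap hasn't been settled.

After digestion, clean up with phenol-chloroform and sonicate to about 250 base pairs. Do your S9.6 capture, including an aliquot pretreated with RNase H, where the signal should vanish. Then build a single-stranded DNA library.

This combination narrows most peaks, which helps with neighboring genes, although you shouldn't read their ends as exact junctions. So tell the student to buy mung bean nuclease and book the sonicator.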